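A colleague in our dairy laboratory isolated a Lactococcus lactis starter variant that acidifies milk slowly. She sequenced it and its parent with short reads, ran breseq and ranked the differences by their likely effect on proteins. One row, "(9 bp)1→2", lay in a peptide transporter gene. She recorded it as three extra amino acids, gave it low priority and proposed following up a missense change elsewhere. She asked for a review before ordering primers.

The transporter belongs at the top of her list, because it may be interrupted by a kilobase or so of DNA. Lactococci carry active insertion sequences, many of which copy a short target as they insert. breseq sometimes lists only that copied target. Divisibility by three offers no reassurance if a whole element separates the copies.

She should compare nine bases with the target lengths of her strain's elements, or look for that size recurring at unrelated loci, and treat a match as a probable insertion. Next she should open the alignment with clipped bases visible. Her three-residue interpretation holds if reads cross both adjacent copies into unique DNA on either side. It fails if the flanks run into opposite element ends.

The primers to order are unique ones flanking this site. With extension allowing several kilobases, an insertion should usually give a product 0.5–2 kb above the parent's, and sequencing both ends will identify it. Support for this reading comes from one Halobacterium strain and an old breseq version, so these checks must decide her case.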